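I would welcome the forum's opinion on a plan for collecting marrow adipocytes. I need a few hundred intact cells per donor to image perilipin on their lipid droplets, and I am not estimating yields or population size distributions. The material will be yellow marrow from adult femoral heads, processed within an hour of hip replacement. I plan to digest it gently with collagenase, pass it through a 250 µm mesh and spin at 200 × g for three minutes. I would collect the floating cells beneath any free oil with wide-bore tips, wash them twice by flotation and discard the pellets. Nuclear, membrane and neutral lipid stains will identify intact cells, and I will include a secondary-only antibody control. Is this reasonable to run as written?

What I need from this preparation is a few hundred good cells, so how much margin is there? An adipocyte 60 µm across occupies about 0.1 nanolitres, which puts several million in a millilitre of yellow marrow. Recovering one in a thousand intact would be plenty.

Could I be throwing them away with the pellet? Lipid is about 0.09 g/ml lighter than buffer, so Stokes' law has that cell rising around a centimetre per minute under gravity alone. Three minutes at 200 × g is ample even for a 20 µm cell. Lipid-poor cells and those stuck to bone may sink, and the mesh may catch clumps, but single marrow adipocytes are generally well below 250 µm. Such losses would matter for yields or size distributions, neither of which is being measured.

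Breakage seems the more credible objection. Buoyancy during the spin produces about ten pascals across one cell, and a couple of hundred across a millimetre of packed cells. Adipocytes routinely tolerate spins of this order. Some will rupture, particularly after surgery and digestion, but prompt processing, wide-bore tips and the enormous surplus make running short unlikely.

Ruptured cells do leave droplets that float, resemble adipocytes and can retain perilipin. That would fool me if roundness and lipid staining were the only criteria. Here, collection avoids the free oil, and the nuclear and membrane stains distinguish whole cells from bare droplets. The two washes should also remove most loose blood and stromal cells, whose nuclei might otherwise confuse identification.

Might the target change before imaging? Collagenase acts outside the cell, whereas perilipin lies beneath an intact plasma membrane, and I know perilipin 1 as an abundant coat protein that persists much longer than this isolation should take. The secondary-only control covers autofluorescence and nonspecific secondary binding, which matter when the expected signal is a thin rim.

Each problem I can find is either already handled or irrelevant to the aim. I'm quite sure this is reasonable, and I would run it as written.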